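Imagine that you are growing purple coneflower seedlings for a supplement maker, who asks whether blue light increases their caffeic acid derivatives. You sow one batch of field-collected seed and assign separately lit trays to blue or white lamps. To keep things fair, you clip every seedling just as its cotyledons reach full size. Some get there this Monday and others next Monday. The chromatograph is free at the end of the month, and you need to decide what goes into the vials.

Most of you would grind both Mondays together. But what did your clipping rule actually match? It matched appearance. Seedlings arriving at that stage a week apart may differ in phenolics by more than the treatment changes them, and they may react differently too. If blue light enriches only the quick ones, the slow ones dilute your result. If it simply changes how many are quick, you can see enrichment that occurred in neither group.

So define an early and a late window in advance, and give every tray two vials. Dry, weigh and extract those cohorts apart. For each compound, put light, cohort and their interaction in your model, and add tray as a random effect, because two vials don't make two trays. Now compare early with early and late with late, and report how much of the crop each represents.

I should warn you that this advice rests on a little evidence from salted melon sprouts. Try a few coneflower trays first, and look at individual compounds, because totals can agree while their ingredients differ. If both composition and light response match across cohorts, you may pool.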